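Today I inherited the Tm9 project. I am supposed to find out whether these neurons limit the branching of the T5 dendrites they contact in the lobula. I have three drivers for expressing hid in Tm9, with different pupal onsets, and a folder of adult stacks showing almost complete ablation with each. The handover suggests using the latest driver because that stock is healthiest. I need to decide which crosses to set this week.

What I need is for Tm9 to be absent while T5 branches, and these stacks cannot tell me that. Hid has to accumulate, then the cells die, then the debris goes. Two days after onset I could still have half the membrane signal, with T5 touching whatever remains. I might wrongly conclude that Tm9 hardly matters. That rough rate is borrowed from another cell type, so I will have to measure mine.

I'll cross all three drivers to hid plus membrane GFP, with GFP-only controls, and make sure one starts at least a day and a half before branching. I'll fix brains at the beginning, middle and end of branching, plus adults. Keeping lobula region and depth constant, I'll get R from mean GFP divided by mean neuropil stain. My loss estimate is 1 − mean R(ablated) / mean R(same-age controls).

Whichever driver leaves least during branching wins, as long as the layers and other inputs look right. If earlier removal also gives more branching, I'll suspect leftover Tm9 masked the effect, remembering that the drivers could differ in strength too.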